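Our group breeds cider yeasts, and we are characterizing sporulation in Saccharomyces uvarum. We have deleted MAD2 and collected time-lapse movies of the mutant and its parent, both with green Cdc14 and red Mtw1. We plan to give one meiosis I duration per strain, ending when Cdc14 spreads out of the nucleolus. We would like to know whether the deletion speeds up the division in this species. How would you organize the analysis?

Test that endpoint before relying on it. In S. cerevisiae meiosis, mad2Δ and mad1Δ often release Cdc14 before the kinetochores separate into two metaphase clusters, making anaphase appear too early. This does not happen in mad3Δ. It has not been established for your species, so let your own cells decide.

Begin by plotting release time minus splitting time for each cell in your current movies. Values below zero reveal a reversal that an average could hide. Retain those cells.

Next, make companion strains with Rec8-GFP and red Mtw1. Check in both genotypes that the sudden, sustained loss of most Rec8 accompanies poleward separation. If your mutant shows reversals, use the first frame of that loss as anaphase I for both strains, disregarding the residue near centromeres. If release consistently follows splitting and tracks poleward separation, Cdc14 remains reasonable.

Either way, divide your duration into two parts, from kinetochore reclustering to splitting and from splitting to anaphase. In S. cerevisiae, deleting MAD2 slows the former and hastens the latter, and one number would obscure both changes.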